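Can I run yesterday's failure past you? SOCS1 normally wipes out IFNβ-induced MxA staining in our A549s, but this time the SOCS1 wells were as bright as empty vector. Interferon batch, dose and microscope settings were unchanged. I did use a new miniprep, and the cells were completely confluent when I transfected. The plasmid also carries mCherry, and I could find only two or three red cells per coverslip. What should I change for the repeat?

Transfect at lower density, around 70% confluence. With only two or three red cells per coverslip, the transfection essentially failed, so almost every cell lacked SOCS1 and responded normally to interferon. Confluent A549s transfect poorly, which makes density the likeliest cause. For a 24-well plate, seed roughly 50,000 to 70,000 cells the day before, from a flask that hasn't overgrown. Seeding two densities lets you choose the better one in the morning.

The new miniprep is the other suspect, because endotoxin, salt or RNA inflating the concentration reading can all reduce efficiency. Run some uncut and digested on a gel to check that it's the right plasmid, mostly supercoiled and as concentrated as you think. If your empty vector also carries mCherry, look at yesterday's coverslips now. Equally few red cells there would point to the cells or reagent, whereas plenty would implicate the SOCS1 prep.

For the repeat, transfect the new prep alongside the old one, or any fluorescent plasmid you trust. Use your usual conditions, typically 500 ng DNA and 1 to 1.5 µl lipid reagent per well. If only the new prep fails, replace it with an endotoxin-free midiprep from a verified colony. If both fail at the right density, try fresh transfection reagent, then a younger vial of cells.

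Check mCherry in the live cells at about 24 hours, and only add interferon if you see something like your usual proportion of red cells. That saves you staining another failed transfection. Leave the interferon dose and imaging settings alone, include an untreated well, and score MxA in red cells against their non-red neighbours, which works even when efficiency is modest.

Before you bin the old coverslips, look at MxA in those few red cells. They're too few to prove anything, but if they're dim, that's a reassuring sign the construct still works.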